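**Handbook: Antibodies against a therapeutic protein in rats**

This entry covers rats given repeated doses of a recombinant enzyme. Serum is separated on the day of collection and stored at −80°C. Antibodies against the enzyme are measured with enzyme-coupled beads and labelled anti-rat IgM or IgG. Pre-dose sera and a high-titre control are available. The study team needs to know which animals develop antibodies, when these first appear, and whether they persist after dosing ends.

1. **Split early, peak, late and pre-dose sera, and heat one half at 56°C for 30 minutes before dilution.** This step matters most. Frozen serum retains complement, which can hinder detection of bound antibody and depress signals two- to tenfold. Low responders then look negative although the high-titre control passes. Avoid longer or repeated heating, which may injure IgM.

2. **Test both halves together at 1:20, 1:40, 1:80 and 1:160, keeping isotypes separate.** Dilution alone can recover abundant IgG, but cannot be trusted to expose small amounts of IgM.

3. **Take the heated-to-unheated ratio of median fluorescence.** Suspect masking if it is clearly larger than in pre-dose sera. An unheated signal that grows as serum is diluted is another warning.

4. **Calculate cutoffs as mean + 3 SD from about 25 negative sera.** Make one per isotype, treatment and dilution. Heated negatives may read higher, so borrowing an unheated limit can wrongly flag animals.

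5. **Fix one condition for the whole study.** Select the best separation of weak positives from negatives, trying heated 1:20 first. Changing treatment midway would distort the timing.

6. **Inspect the controls.** Enzyme-free beads should stay near background, and heated samples should titrate steadily downward. Failure suggests nonspecific binding or residual interference.

7. **Add complement back to test the explanation.** Use about 4 units of guinea pig complement in 240 µL of diluted heated sample. Expect a drop toward the untreated reading, with IgG restored by reheating. IgM may not recover. This check is useful because heat may also alter epitope accessibility.

8. **Record negatives as "not detected under these conditions."** Do not dismiss weak binding because a neutralization test is negative, as that test can be less sensitive.

This guidance derives mainly from mice, and experience elsewhere is mixed. Verify it for each species and protein, and drop heating if separation does not improve or antibody is damaged.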